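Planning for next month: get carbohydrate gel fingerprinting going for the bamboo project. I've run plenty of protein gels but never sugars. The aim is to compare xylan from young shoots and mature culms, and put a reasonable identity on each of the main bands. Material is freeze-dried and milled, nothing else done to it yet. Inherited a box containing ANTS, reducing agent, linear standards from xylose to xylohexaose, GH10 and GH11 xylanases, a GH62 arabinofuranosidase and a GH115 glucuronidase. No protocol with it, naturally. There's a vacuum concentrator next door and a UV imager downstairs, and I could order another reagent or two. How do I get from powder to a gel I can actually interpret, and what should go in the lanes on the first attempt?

The method you want is PACE, and Goubet and colleagues (2002, Analytical Biochemistry) is the standard reference. You'll identify bands by their position against the ladder and by which enzymes move them. Order a GH51 arabinofuranosidase, as it can remove arabinose that even excess GH62 may leave when the neighbouring xylose carries arabinose or glucuronic acid.

- Wash the powder with 70% ethanol several times, then chloroform/methanol and acetone, and dry. Order amylase to destarch it, as bamboo can be starchy, and wash again with ethanol afterwards.
- Treat 0.5 mg portions with 20 µl of 4 M NaOH for an hour at room temperature to remove esters and expose the xylan. Neutralise with HCl and make up to 0.5 ml with 0.1 M ammonium acetate, pH 5.5 to 6.
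- Digest overnight with xylanase, heat inactivate, then give the relevant tubes a second digestion with GH62, GH51 or GH115. Spin and dry the supernatants.
- Add 5 µl of 0.2 M ANTS in 15% acetic acid and 5 µl of 0.2 M reductant in DMSO, and leave overnight at 37 °C in the dark. Check which reductant you have, because cyanoborohydride releases HCN in acid and needs a fume hood. 2-Picoline borane is the safer purchase.
- Dry, dissolve in 100 µl of 3 M urea and load 2 to 5 µl. Use a 20% acrylamide gel in 0.1 M Tris-borate, pH 8.2, without SDS. Run cold, starting around 200 to 300 V for a minigel, and image out of the glass under long-wave UV.

For each tissue, I'd first run no enzyme, GH11 alone, GH11 with GH62, GH11 with GH51, GH11 with GH115, and all four together. Add an enzymes-only blank and the labelled ladder on both sides, at roughly 50 to 100 pmol per band, making fifteen lanes. Save GH10 for the second gel.

Bands moved by GH62 or GH51 carry arabinose, and those moved by GH115 carry glucuronic acid or its methyl ether. A band moved by GH51 but not GH62 suggests neighbouring side chains, provided GH62 moves other bands. Not every GH62 may be blocked this way, so check such bands by tandem mass spectrometry before naming them. Bands that resist everything and match the ladder are probably linear. Acidic products run fast for their size, so don't read their length directly from the ladder.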